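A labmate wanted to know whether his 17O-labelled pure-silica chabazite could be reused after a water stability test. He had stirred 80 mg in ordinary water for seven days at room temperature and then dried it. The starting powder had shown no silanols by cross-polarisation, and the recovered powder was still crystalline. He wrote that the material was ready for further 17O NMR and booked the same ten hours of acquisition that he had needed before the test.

A 17O spectrum draws its intensity from the labelled atoms present on the day of measurement, and in a wet zeolite those atoms are being replaced. A little water enters without filling the pores, and Si–O–Si bonds open and close, exchanging oxygen with it. This happens within hours, even without detectable silanols, and the crystals can stay intact.

His booking is therefore probably much too short. After a week of stirring chabazite, plan for an exchanged fraction f approaching one half. The remaining signal per milligram is about 1 − f, and recovering the old signal-to-noise ratio takes 1/(1 − f)² times the scans. At f = 0.5, ten hours becomes forty.

That loss is estimated from uptake behaviour, so he should measure it before rebooking. He can compare the dry powder's short-flip-angle 17O MAS intensity per milligram with a standard of known enrichment, allowing several percentage points of uncertainty. A separate 29Si spectrum will reveal any silanols created by stirring. Future stability tests should use unlabelled chabazite.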